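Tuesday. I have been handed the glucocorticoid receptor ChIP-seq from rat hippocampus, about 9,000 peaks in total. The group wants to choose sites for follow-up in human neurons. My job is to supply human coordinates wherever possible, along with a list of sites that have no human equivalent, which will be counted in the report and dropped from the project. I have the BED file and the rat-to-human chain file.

Ordinarily I would run liftOver and discard its failures, but that would throw away sites these particular chains happen to miss. A separately built alignment has different blind spots. I'll use minMatch 0.1, then also search mammalian EPO on matched assemblies, keeping anything with at least one base opposite a human base. A site goes on the discard list only when neither places it. Perhaps half the failures will come back. That is a weakly supported guess, so I need the actual count, plus a look at gene order around several recovered sites.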